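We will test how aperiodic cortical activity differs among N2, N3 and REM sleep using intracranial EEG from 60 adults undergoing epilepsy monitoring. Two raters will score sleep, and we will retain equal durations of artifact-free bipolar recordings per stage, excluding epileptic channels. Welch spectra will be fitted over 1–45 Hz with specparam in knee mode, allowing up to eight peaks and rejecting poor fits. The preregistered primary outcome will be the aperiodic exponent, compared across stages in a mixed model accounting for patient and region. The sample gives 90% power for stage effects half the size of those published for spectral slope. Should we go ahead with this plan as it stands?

We have the familiar problems reasonably covered. Two raters limit staging error, equal durations give comparably noisy spectra, and bipolar intracranial recordings suppress the muscle activity that could masquerade as a stage effect. Epilepsy and medication limit generalization, but we exclude epileptic channels and compare stages within patients. Eight peaks should accommodate spindles and other rhythms.

Now we should ask whether the effect we powered for belongs to the quantity we will measure. Spectral slope usually comes from a straight line fitted in log-log coordinates. That slope equals the exponent in magnitude only if the spectrum has no bend within the fitted band. Intracranial spectra often do bend, which is why we chose knee mode, where the exponent describes the falloff above the bend.

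Suppose we draw two spectra with identical high-frequency falloff, one bending at 3 Hz and the other at 12 Hz. Straight lines over 1–45 Hz give clearly different slopes, yet our model correctly returns the same exponent and assigns the whole difference to the knee. Sleep could well behave like this, since the knee reflects the timescale of population activity, and N3 is dominated by much slower activity than REM. We could then report a null primary result despite a large aperiodic change.

Would published slopes from a higher, narrower band rescue the calculation? They would be closer to our exponent, but a knee at 12 Hz leaves us under two octaves of falloff, so the two parameters trade off and their precision differs from that of a simple slope. Rejecting poor fits will not help, because quite different parameter pairs can fit well.

As written, we run a real risk of missing the stage difference we want to describe. Before proceeding, we should preregister knee frequency in hertz and exponent as joint primary outcomes, with multiplicity correction and a rule for knees below the fitted band, and recalculate power using simulated spectra passed through our own pipeline.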